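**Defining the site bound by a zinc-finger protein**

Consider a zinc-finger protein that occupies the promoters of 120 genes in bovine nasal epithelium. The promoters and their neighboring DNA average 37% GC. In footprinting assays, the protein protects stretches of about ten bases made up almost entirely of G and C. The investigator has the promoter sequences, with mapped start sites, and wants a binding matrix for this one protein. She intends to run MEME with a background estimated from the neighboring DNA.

A local background can conceal a motif when the motif shares the bias of the DNA around it. Short AT-rich sites in AT-rich promoters are the standard example, because the model predicts many such words by chance and gives little credit for a modest surplus. When those sites are of interest, it pays to search under a genome-wide promoter background as well and to test the combined candidates for compositional artifacts later.

Here the footprints show that the target has the opposite composition. A stretch of ten G and C bases is improbable in DNA of 37% GC, so the local model makes it conspicuous. The investigator's plan is appropriate, and one background is enough.

She should remove recently duplicated promoters, estimate the model from a few kilobases around the start sites, and search the first 200 upstream bases before widening to 500. She should then scan the promoters with the resulting matrix and confirm that its matches coincide with the footprints. That agreement ties the motif to her protein.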